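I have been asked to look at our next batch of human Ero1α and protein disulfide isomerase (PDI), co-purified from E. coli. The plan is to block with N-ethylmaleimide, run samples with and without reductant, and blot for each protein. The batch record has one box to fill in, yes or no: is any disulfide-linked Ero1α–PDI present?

What could make this blot misleading? I know that this complex runs mostly unlinked after thiol blocking, even when the partners are present in equal amounts, and that PDI's resolving cysteine, Cys400, accounts for most of the unlinked material. That matters when someone turns band intensity into the fraction bonded in the folded complex, because the gel supplies only a minimum.

My box asks whether there is any. A minimum above zero settles that, however much linkage escapes capture. A Cys400 mutant would give a stronger band, but it would add nothing to a yes for this batch.

What I need is a secure identification. I will load blocked samples with and without DTT, leaving empty lanes between them so that reductant does not spread, and probe duplicate blots. The candidate band should run above both free proteins, react with both antibodies, and disappear on reduction.

I will run the blots as planned and enter yes if a band meets those conditions.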